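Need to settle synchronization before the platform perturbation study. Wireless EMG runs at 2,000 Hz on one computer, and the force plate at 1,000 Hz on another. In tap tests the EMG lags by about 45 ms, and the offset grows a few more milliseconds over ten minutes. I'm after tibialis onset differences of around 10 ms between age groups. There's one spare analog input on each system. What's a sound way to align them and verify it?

Send one shared hardware signal into both spare inputs, then measure the wireless EMG delay separately. Your 45 ms is probably mostly fixed transmission and filtering latency, while the growth is clock drift. The spare input may bypass the wireless path, so sync pulses alone can leave that latency uncorrected.

1. Split a microcontroller or pulse generator output to both inputs, within their voltage ranges. Send 20 to 50 ms pulses about once a second throughout recording, with irregular spacing so the match is unambiguous.
2. Detect the rising edges and fit one system's times against the other's with a straight line for each recording. The intercept corrects offset and the slope corrects drift. Residuals should be within about 1 ms, and steps suggest dropped samples.
3. Map plate events onto the EMG clock, keeping the EMG at 2,000 Hz.
4. Measure the remaining wireless delay by feeding a pulse, attenuated to about 1 mV, into an unworn sensor's electrodes while the original goes to the spare input. Repeat about 50 times per sensor and subtract the mean delay. Compare it with the manufacturer's figure, and check whether the software already compensates.
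5. Verify independently with about 20 sharp taps on the plate, with a sensor mounted on it, at the start, middle and end of a full-length session. Use the sensor's motion artifact, and aim for bias and scatter within 1 to 2 ms with no trend.

Define perturbation onset from actual platform movement, because the command precedes motion by a potentially variable interval. If the plate rides on the platform, its inertial shear transient can mark this. Otherwise, mount an accelerometer on the platform.

A constant delay cancels between age groups, but onset detection bias may not. Higher background activity in older adults can delay threshold crossings, so use identical filtering, minimal smoothing and a blinded visual check. If wireless jitter exceeds a few milliseconds, use wired tibialis EMG.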